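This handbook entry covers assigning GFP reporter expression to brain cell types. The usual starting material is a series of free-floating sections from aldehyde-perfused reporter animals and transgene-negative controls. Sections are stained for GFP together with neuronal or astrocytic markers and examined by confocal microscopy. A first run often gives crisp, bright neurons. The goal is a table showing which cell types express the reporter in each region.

The detail that matters is antibody detection after aldehyde fixation. Fixation probably masks GFP epitopes, and expressing astrocytes can look negative even when neurons stain beautifully.

1. Pair adjacent sections from every animal, including controls, so that each has a fair comparison.
2. Before blocking, heat one of each pair in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes), then cool and rinse. This is the key step, because negative controls and penetration checks cannot reveal hidden GFP.
3. Block and immunostain both alike. Use anti-GFP because heating may weaken native fluorescence, and add SOX9 in cortex, where GFAP misses many astrocytes.
4. Keep imaging settings identical, but derive thresholds from matching controls, since heat can change background.
5. Calculate the GFP-positive fraction of each marker population by region. Retain heating if the fraction increases with blank controls, intact morphology and preserved markers.
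6. Omit heating if it brings no gain. Its support is narrow and qualitative, and lightly fixed or strongly expressing tissue may not need it.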